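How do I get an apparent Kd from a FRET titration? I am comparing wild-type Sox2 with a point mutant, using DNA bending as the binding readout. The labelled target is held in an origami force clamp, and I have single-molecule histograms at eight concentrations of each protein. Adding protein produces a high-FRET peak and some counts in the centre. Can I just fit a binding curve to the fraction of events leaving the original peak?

That could bias your Kd, because central counts can come from combining protein with origami rather than from bending. Repeat the titration on the same labelled target without its carrier, keeping conditions matched.

If those counts are absent there, yet steady on origami across proteins, targets and forces down to zero, assign them a constant-area Gaussian in protein-containing samples. Build your curve from bent/(bent + unbent) peak areas. Check residuals at every concentration, since constancy across a titration is not guaranteed. If the central population grows systematically with dose or appears without the carrier, leave it unconstrained and investigate.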